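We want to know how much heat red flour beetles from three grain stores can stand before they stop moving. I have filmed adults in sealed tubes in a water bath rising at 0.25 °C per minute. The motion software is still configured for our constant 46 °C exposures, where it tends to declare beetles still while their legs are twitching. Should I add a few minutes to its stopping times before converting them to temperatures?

Add nothing, and measure the ramp's own bias by hand-scoring some beetles from each store. Subtract your temperature from the software's for each beetle, then test whether the difference departs from zero or varies among stores.

Missed twitches make constant-heat times early, but on a ramp the net error can reverse. Warming water probably produces bubbles and drifting debris that clear the old noise threshold, and it takes only one after coma to delay the endpoint. At your rate, an eight-minute delay gives 0.25 × 8 = 2 °C too much, and adding time would worsen it.

To reduce this risk, film dead beetles across the whole temperature range. Subtract their largest 15-second activity total from each live beetle's 15-second totals, with a floor of zero. Plot the result against measured temperature, and check the footage behind isolated late spikes.

The expectation of upward bias has little testing behind it and may not transfer to your beetles or bath. Until your manual scores settle it, treat the temperatures as comparative and flag overestimation as more likely.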